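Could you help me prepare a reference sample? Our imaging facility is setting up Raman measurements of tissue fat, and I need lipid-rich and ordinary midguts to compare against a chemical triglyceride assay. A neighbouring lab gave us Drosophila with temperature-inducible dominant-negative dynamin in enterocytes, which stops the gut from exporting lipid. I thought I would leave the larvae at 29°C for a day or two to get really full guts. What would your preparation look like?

Your fullest guts will probably come after roughly 6 hours of warming. With this construct, droplets build over 3 to 6 hours and have largely receded a day after the shift, possibly because absorption eventually fails too. Two days of induction could give you a reference no richer than the control.

1. Shift a trial batch and stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, alongside warmed driver-only larvae. The expected timing comes only from images of second instars, so check it at your stage and on your diet.
2. Pick the first time showing large droplets across most of the posterior midgut, as lipophorin knockdown would give. Use 6 hours if you skip the trial.
3. Keep production batches at 18°C until nearly ready, then move them to warm food at intervals matching your dissection speed.
4. Measure triglyceride chemically in siblings, since stained images cannot supply a fold change.

If facility bookings demand flexible timing, use lipophorin knockdown instead, because its retention lasts.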